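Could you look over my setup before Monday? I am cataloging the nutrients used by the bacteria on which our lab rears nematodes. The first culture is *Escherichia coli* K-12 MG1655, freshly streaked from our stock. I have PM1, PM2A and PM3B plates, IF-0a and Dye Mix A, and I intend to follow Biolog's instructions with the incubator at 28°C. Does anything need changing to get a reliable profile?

Go ahead with IF-0a. That fluid is a concern with *Photorhabdus*, whose growth and respiration it reportedly inhibits, and ammonium-free M9 salts take its place for that genus. Your organism is *E. coli* K-12, for which the standard fluid is well established and ammonium is a good nitrogen source.

Follow Biolog's *E. coli* procedure, including its usual inoculum and carbon supplement for PM3B. Run three plates of each type, and count a substrate as respired when its curves consistently exceed the negative control.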